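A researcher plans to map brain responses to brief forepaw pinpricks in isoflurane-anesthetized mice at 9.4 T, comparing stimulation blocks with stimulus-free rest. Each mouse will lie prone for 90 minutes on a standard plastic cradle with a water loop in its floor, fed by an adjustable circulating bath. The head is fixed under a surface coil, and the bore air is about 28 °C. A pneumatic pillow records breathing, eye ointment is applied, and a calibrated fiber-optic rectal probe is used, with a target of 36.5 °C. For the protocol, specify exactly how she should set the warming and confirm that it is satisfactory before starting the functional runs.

The usual practice is to raise the bath temperature until the rectal probe reads 36.5 °C. This treats core temperature as the only relevant outcome and assumes that the heated surface is not itself a stimulus. In a pain experiment, that assumption needs checking.

Isoflurane impairs thermoregulation, and a mouse in 28 °C air loses heat steadily. If heat is replaced only through a small area of plastic floor, that floor may need to be considerably warmer than the animal. A prone mouse rests its belly and paws on it, and heat nociceptors begin responding in the low forties Celsius, with prolonged contact favoring sensitization. The rectal reading could thus be perfect while the supposedly stimulus-free rest contains continuous noxious input, altering the pinprick contrast. This is a plausible risk rather than a certainty, since it depends on the cradle.

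Probe error and radiofrequency interference are small concerns with a calibrated fiber-optic sensor. Some cooling of the head is possible, but should affect stimulation and rest similarly once stable. Breathing is useful for following anesthetic depth, but cannot show that the floor is innocuous. Nor can the bath setting, because losses along the tubing are unknown.

The protocol should therefore limit the contact temperature as well as target the core. Prewarm the cradle with the bath near 38 °C, and tape a second fiber-optic sensor at the warmest point where skin meets the floor. Adjust the bath in small steps, keeping that sensor at or below 39 °C. If the core remains low, add an insulating cover over the trunk instead of heating the floor further. Start functional runs only after ten minutes in the bore with rectal temperature at 36.5 ± 0.5 °C, contact temperature within the limit and steady breathing, and maintain those criteria throughout.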